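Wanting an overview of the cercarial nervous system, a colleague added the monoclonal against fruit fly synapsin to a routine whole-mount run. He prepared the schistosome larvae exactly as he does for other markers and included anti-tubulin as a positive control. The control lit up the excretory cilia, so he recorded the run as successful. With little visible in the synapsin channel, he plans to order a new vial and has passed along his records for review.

The preparation deserves attention before the vial does. His records include a Proteinase K step, which reduces synapsin staining, probably by removing the epitope. His control cannot exclude this, because excretory cilia stay labeled after even brief digestion that often abolishes tubulin staining in nerves. Stronger digestion would be the wrong response. He should repeat the work on fresh animals with no protease, as follows.

1. Add one volume of 8% formaldehyde in artificial pond water to one volume of cercariae and mix vigorously. Allow 2 hours instead of the usual 20–25 minutes.
2. Let the larvae settle, or spin for a few seconds, and rinse with PBSTx, which is PBS containing 0.3% Triton X-100.
3. Replace the digestion with 20 minutes in 1% SDS in PBS. Room temperature is a reasonable choice because chilling precipitates SDS.
4. Rinse with PBSTx, then block for roughly 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
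5. Leave in primary antibody overnight at 4 °C, then wash for longer than 2 hours.
6. Incubate overnight at 4 °C in fluorescent secondary diluted 1:400–1:500. Wash, counterstain with DAPI and mount.
7. Look for a cephalic neuropil ringed by nuclei, longitudinal cords and commissures in the head, and two cords running down the tail.

Should the nerves remain faint, tyramide amplification is reported to improve signal-to-noise. Substitute a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop in fluorescein tyramide at 1:50.

He can keep the enzyme for selective flame cell staining, but any tube containing anti-synapsin should go without it. The extent of protease damage has not been measured, nor have the benefits of longer fixation and SDS been separated. Running his present vial on two aliquots that differ only in digestion will show whether the enzyme was responsible.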